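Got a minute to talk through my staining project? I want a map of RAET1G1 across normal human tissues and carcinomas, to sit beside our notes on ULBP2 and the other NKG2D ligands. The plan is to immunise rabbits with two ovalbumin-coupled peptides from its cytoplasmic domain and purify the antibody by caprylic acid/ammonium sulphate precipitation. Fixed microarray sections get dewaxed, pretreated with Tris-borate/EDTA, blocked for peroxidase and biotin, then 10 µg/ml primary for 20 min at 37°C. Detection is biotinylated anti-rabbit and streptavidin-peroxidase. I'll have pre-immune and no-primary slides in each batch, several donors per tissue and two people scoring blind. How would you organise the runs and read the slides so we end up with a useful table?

Sure. I'd run it as you've planned, in a few balanced batches, and build the table by tissue and cell type, recording intensity, percentage of positive cells and subcellular location.

Start with a small pilot to confirm that 10 µg/ml gives a readable range and to fix the chromogen time. Fixed pellets of RAET1G1-transfected and parental cells make convenient reference cores. Then spread donors, normal tissues and carcinomas across the batches, keeping each carcinoma with its normal counterpart, so that day-to-day variation can't masquerade as a tumour difference. Use the same reagent lots and a repeated reference section throughout. Purify the pre-immune serum the same way and match its IgG concentration.

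Given how similar the two proteins are, I did wonder about picking up ULBP2. But that similarity lies in the extracellular domains. ULBP2 is GPI-anchored and lacks the long cytoplasmic tail your peptides come from, so it doesn't offer those epitopes. Your choice of immunogen already separates them.

Read the controls first. Colour on the no-primary slide points to the detection system, while colour only with pre-immune IgG points to nonspecific antibody binding. Look especially at liver and kidney, where endogenous biotin is abundant, and mark cores with substantial background as uninterpretable.

Have both scorers independently grade intensity from 0 to 3 and estimate the percentage of cells at each grade, giving an H-score from 0 to 300. Score epithelium or tumour separately from stroma and immune cells, and note membranous versus cytoplasmic staining. Agree the positivity threshold beforehand, record agreement, and settle discrepancies before unblinding.

For each row, give positive donors over evaluable donors, median H-score with range, and the usual pattern. Average replicate cores within each donor, and keep missing cores distinct from negatives. With each carcinoma listed under its normal tissue, it will be easy to read beside the ULBP2 notes.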